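When an antibody finds nothing, what exactly is missing?

Consider the aggregates that huntingtin protein forms in cells. One antibody outlines only their rims, inviting the conclusion that the cores are empty or sealed. Another labels them throughout. The first site is probably less exposed inside, though nobody knows why.

Or consider fishing out receptor subunits to see which carry the protein α2δ1. An antibody against its middle detects it with only one subunit, whereas an antibody against its end detects it with others too. Attached sugars may hide the middle. In each case, the failure of one site creates a convincing biological pattern.

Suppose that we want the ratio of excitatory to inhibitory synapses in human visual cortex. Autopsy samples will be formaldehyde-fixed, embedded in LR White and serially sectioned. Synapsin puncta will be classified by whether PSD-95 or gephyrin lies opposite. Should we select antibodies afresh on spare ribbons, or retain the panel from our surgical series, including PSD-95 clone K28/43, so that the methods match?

Each class is defined by one antibody, now applied to tissue with a new history. A ratio cancels losses shared by both channels, but an obscured site affects only its own. Postmortem change could do to PSD-95 detection what packing or sugars may do above. Excitatory synapses would go unclassified, and the cortex would seem dominated by inhibition.

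That mechanism is conjecture, but the failure is known. K28/43 labels surgical and mouse cortex well and leaves almost no specific signal in identically prepared autopsy cortex. Clones K28/77, K28/74 and K28/37, from the same immunization, still work. Select afresh, starting with K28/77, and check the gephyrin antibody too. Titrate on 70 nm sections from several donors, looking for puncta that continue into a second section, adjoin synapsin and avoid the wrong synapse type. For matching methods, restain the surgical series with the chosen clone.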